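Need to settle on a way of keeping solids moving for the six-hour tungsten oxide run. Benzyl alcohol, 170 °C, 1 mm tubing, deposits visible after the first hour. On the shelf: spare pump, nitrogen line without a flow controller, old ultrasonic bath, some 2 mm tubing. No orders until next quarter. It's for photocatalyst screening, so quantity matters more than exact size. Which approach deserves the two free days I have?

I'd spend the two days on the 2 mm tubing, with the spare pump delivering regular solvent flushes. The wider bore tolerates much more deposit, flushing clears it while it is still loose, and you can afford the broader size distribution.

On day one, check that the tubing and fittings suit 170 °C at your pressure. A quarter of the present length gives the same volume and residence time. However, the slower liquid encourages settling, so use more length and proportionally more flow if supplies allow. Run the coil steadily downhill into a wide outlet, and tee the spare pump in just upstream.

Start by flushing every 30 minutes with two or three coil volumes of benzyl alcohol at five to ten times the normal flow. Run for two hours, shortening the interval if deposits survive. On day two, attempt the full six hours, logging pressure or collected mass to catch any restriction early.

The other options depend on what you see:

- If loose solid settles between flushes, try nitrogen slugs to stir it. You will need a low-pressure regulator, a needle valve or capillary restrictor, and backflow protection, and the flow may still drift.
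- If your precursor tolerates water (tungsten chlorides and alkoxides do not), steam could replace the nitrogen. Use the spare pump to tee water in cold ahead of the 1 mm coil, at three quarters of the precursor flow, and let it boil, with the outlet secured in a vented receiver behind a fume hood shield. This keeps ceria moving in benzyl alcohol, apparently by driving the droplets along. It may not carry over to tungsten oxide and shortens the heating time, so check yield and phase.
- If plugs form at the cooled outlet, put that section in the ultrasonic bath. The bath cannot run at 170 °C, so it is an awkward choice for the coil itself.
- If a firm film grows on the wall, flushing will do little. Alternate two coils, cleaning the cooled spare with ethanol, water and then dilute sodium hydroxide. Rinse and dry it thoroughly before reuse.

If it still clogs by the end of day one, give day two to a stirred batch under a condenser. Benzyl alcohol boils at about 205 °C, so this may well be your easiest route to grams. Either way, wash and blend the product into one lot so that every screening test uses the same material.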